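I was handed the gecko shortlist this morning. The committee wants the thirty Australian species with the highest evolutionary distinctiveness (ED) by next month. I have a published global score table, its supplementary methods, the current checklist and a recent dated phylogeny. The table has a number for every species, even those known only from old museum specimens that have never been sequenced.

Those unsequenced geckos must have imputed scores, so a simple sort could reward the way the gaps were filled. Genus or family means run roughly 40% high, while sharing relatives' ED loses a third to a half. Hybrids can average out and still misjudge the species actually missing. The tree-derived values may well stand.

First, I'll flag the imputed scores and look up their method. I'll count those above or near thirtieth place and look well below it for underrated species. If none could plausibly qualify, little more is needed.

Second comes the main job, which is imputing positions. I'll take the best-sampled dated tree of all geckos, fix its molecular topology, constrain missing species to their genus or family, and sample complete trees using PASTIS and MrBayes with a pure-birth prior.

Third, on each tree I'll calculate ED = Σ(L/n) from root to tip, where L is branch length and n is the number of descendant species. I can use picante::evol.distinct with type = "fair.proportion".

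Fourth, I'll rank by median ED and only then filter to Australia, since pruning overseas relatives would raise scores. I'll record how often each species makes the thirty.

Fifth, because the evidence is limited and labs disagree, I must check the pattern in geckos. I'll plot old scores (y) against new (x), coloured by method, and calculate each group's median log(old/new), inspecting families separately. If tree-derived scores also leave the 1:1 line, I'll examine dating and sampling. I'll watch for oversplit genera too, since splitting lowers ED.

If recalculation proves impossible, I'll rank the tree-derived scores and judge the others separately. A split from the closest living relative that is older than the cutoff ED supports admission, however low the imputed score. Species without independent evidence either way will be listed as unresolved.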